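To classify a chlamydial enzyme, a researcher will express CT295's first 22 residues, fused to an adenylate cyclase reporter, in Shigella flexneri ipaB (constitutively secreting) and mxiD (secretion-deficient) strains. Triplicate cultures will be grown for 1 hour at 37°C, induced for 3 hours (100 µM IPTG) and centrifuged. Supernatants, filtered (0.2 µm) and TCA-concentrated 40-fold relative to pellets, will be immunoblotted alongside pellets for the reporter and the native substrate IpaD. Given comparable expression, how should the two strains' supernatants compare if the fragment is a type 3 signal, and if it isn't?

Let's start with what Shigella's apparatus normally handles: its own effectors, which carry an N-terminal signal and can be unfolded for export. Does our fusion have those properties? Type 3 signals generally lie within roughly the first 20 residues and are recognised across species, including many chlamydial signals in Shigella. The cyclase reporter is an exportable passenger, and using only 22 residues removes any difficulty with unfolding the enzyme. The ipaB mutation also removes the need for host contact.

We might still miss a protein that needs a longer sequence or a chlamydial chaperone. That limits what a negative says about full-length CT295, but our question concerns this fragment.

Could leakage mislead us? With 40-fold concentration, 2.5% lysis would give roughly equal supernatant and pellet bands. However, general leakage should also appear in mxiD. We would need preferential lysis of ipaB, which is unlikely to dominate in short cultures with comparable expression. Reprobing for a cytoplasmic protein such as CRP would check this, particularly if the band is faint.

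So, if the fragment is a type 3 signal, we expect clear reporter in the ipaB supernatant and little or none in the mxiD supernatant. If it isn't, both supernatants should be essentially negative, with reporter in both pellets. Either way, IpaD should be secreted only by ipaB. Similar reporter bands in both supernatants would indicate release independent of type 3 secretion. A positive result makes CT295 a candidate substrate, with secretion during chlamydial infection still to be shown.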